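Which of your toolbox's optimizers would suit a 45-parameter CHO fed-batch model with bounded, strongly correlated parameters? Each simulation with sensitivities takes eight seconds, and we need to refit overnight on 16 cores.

I'd use a bounded trust-region least-squares optimizer, supplied with your sensitivities and run from multiple starts in parallel. I can't tell which toolbox you have, but look for "trust-region reflective", as in MATLAB's lsqnonlin or SciPy's least_squares, or Fides in pyPESTO. Its Gauss-Newton curvature captures parameter correlations, so it usually follows narrow valleys in relatively few simulations.

Twelve hours on 16 cores buys at most about 86,000 evaluations. At 100 to 300 per start, that is roughly 300 to 850 starts, assuming the eight seconds covers all your experiments. If it is per bioreactor run, divide accordingly.

For the first night, I'd set it up this way:

- Log-transform the positive parameters and weight residuals by measurement error, so that cell density, titer and metabolites contribute sensibly.
- If there is a choice of subproblem solver, start with the two-dimensional subspace option. The exact solver adds almost no time per step, but can yield fewer good fits for the same simulation budget, probably because it is more exposed to errors in the approximate curvature. This doesn't hold everywhere, so run 20 or so starts with both and switch if the exact solver clearly reaches the best objective more often per evaluation.
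- Queue about 200 starts, beginning with your previous best fits and perturbations of them, followed by Latin hypercube samples within the bounds.
- Run one start per core with linear algebra limited to one thread, so the workers don't compete.
- Cap each start at 300 evaluations, time out stalled simulations, and save results as they finish.
- Restart the integrator at bolus feeds, and check the sensitivities once against finite differences, since mishandled events corrupt gradients.

If several independent starts reach the same best objective, later refits probably need only 16 to 32 warm starts. Otherwise, the alternative depends on the obstacle:

- Scatter search with local refinement, as in MEIGO, is better when starts keep ending in different minima.
- An interior-point or SQP method is better if you need nonlinear constraints.
- CMA-ES is worth trying if switches in the model make gradients unreliable, though one night may be tight.

No optimizer will remove the correlations themselves. If parameters jump between refits while predictions barely change, add weak priors or fix the least identifiable ones, which the smallest singular values of the weighted Jacobian and their vectors will reveal.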